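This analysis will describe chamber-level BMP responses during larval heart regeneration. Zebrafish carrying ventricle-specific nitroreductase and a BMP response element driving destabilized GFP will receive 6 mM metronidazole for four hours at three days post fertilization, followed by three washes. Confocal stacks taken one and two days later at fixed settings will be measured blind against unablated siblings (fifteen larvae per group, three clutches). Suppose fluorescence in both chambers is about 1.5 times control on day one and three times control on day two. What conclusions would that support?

Your reporter sits a few steps downstream of the receptor, so it is worth asking whether it could distort the timing or location of the response. It reads Smad1/5-dependent transcription, with delays for GFP synthesis, maturation and decay. For destabilized GFP, those delays are roughly hours, while your observations are a day apart. Leftover protein from a brief early pulse would be fading by day two, so it could hardly explain a rise from 1.5 to three times control. GFP also stays in the cells that make it, so atrial signal is not leakage from the ventricle. At the resolution of days and chambers, the reporter is adequate.

Injury can also change brightness without changing signalling, because a collapsed ventricle packs tissue more densely and dying cells can autofluoresce. However, that would have to triple the signal in both the damaged ventricle and the unablated atrium, and grow stronger as debris is being cleared. That is unlikely. A direct effect of metronidazole is similarly a poor explanation for a response that builds two days after a four-hour exposure and washout, and drug-treated siblings lacking nitroreductase would cover it if those are your controls.

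The result would support the conclusion that ventricular ablation increases BMP-responsive transcription in both chambers, modestly at one day and more strongly at two, relative to age-matched siblings. The response therefore extends beyond the targeted chamber and coincides with early regeneration. It would not establish that day two is the peak, which cell types respond, or whether the atrium is responding to secreted signals or altered loading. Showing that BMP signalling is required for regeneration would take an inhibition experiment, but the chamber-level description stands as planned.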